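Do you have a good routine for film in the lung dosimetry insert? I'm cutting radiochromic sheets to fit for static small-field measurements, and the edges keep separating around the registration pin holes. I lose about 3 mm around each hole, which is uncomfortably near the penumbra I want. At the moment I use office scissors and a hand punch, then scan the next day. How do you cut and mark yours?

The hand punch is the likeliest culprit, because it crushes and bends the laminate until the layers separate. I'd drill the holes and cut the outline with a sharp guillotine or rotary trimmer, which should bring the damage down to around 1 mm.

- Make a rigid acrylic template of the outline and pin positions. Clamp the film tightly between it and a backing sheet, with clean paper protecting both faces.
- Drill with a sharp bit at modest speed and light pressure. Make the holes 0.1 to 0.2 mm larger than the pins, since a tight fit splits the film during loading.
- Drill before trimming, so the film is well supported. For curved edges, use a fresh scalpel in several light passes.
- Wear gloves, and mark an ID and orientation in one corner of every piece before separating it from the sheet. Keep that orientation and the same face down for all scans, including calibration.
- Lift the film off the pins evenly, because peeling from one corner opens the edges.

Try a few offcuts first, inspecting them before and after mounting. If they only separate after mounting, look for burrs on the pins or mismatched spacing. Give one a uniform dose and take a profile up to the hole to see how much you really need to exclude, usually 1 to 2 mm.

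For large batches, laser cutting gives very repeatable pieces, though it leaves a narrow heat-affected rim. If the holes are still too near the penumbra, cut the film to sit clear of the pins, tape it in place and register with fine pen dots against reference marks on the insert.

Scanning the next day is fine, provided the calibration films get the same delay. Use 48-bit colour at about 150 dpi with corrections off, centred on a warmed-up scanner under a glass sheet. Cutting a day ahead also lets you reject split pieces before spending beam time on them.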